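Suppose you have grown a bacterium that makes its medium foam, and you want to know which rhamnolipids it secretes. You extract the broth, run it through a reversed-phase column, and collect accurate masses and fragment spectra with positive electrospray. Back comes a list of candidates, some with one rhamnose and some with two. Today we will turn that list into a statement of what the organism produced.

You have learned that ion sources break molecules, so when two ions appear together, you call the heavier one the parent. Here that habit can mislead you. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably because rhamnose freed in the source attaches to intact molecules. Those ions have the right formula, can lose sugar in MS/MS, and can even turn up in molecular networks. Believe them all and you might double your list. Call them parents and you throw away what the organism actually made.

So begin with time. Find each pair with the same chains and a gap of 146.0579 daltons, and superimpose their chromatograms. Do you see two separate peaks, normally with the di-rhamnolipid first on C18? Then count two compounds. Do you see one apex and one shape? Then count one. If the lighter ion dominates and the heavier has no peak elsewhere, your working answer is the mono-rhamnolipid. Look for that pattern in other congeners and in a second separation.

Next, test the direction, because sugar loss is real too and intensity is not proof. Compare retention with mono- and di-rhamnolipid standards, and see whether pure mono-rhamnolipid at a comparable concentration gives the heavier ion. Or isolate the peak for NMR, where a single rhamnose shows a single anomeric HSQC correlation around 4.6–4.8 and 99–100 ppm.

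Dilution offers supporting evidence, since it should preferentially suppress an ion that takes two molecules to form. Turning down the cone voltage is ambiguous, as it may protect either kind of heavy ion.

Now assign the accepted compound's chains. Losing 170.131 daltons indicates a terminal saturated C10 unit, and subtraction gives the other. Report that congener, as putative unless you have a standard or NMR, and label its companion a probable source artifact.

Finally, remember the limits. Evidence for addition is slim, so test your own instrument. The retention argument fails with direct infusion or a gradient that cannot separate real pairs. And an organism may be capable of making something you did not detect.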